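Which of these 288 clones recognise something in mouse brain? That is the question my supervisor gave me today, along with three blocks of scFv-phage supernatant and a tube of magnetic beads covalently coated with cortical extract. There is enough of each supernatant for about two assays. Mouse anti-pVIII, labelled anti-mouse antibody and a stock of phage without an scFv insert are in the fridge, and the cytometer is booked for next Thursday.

With so little sample, I should settle the staining order using the insert-free stock. My unknowns could differ greatly in titre, so I need nonbinders to look alike across that range. Washing ahead of the primary tends to spoil this, as concentrated phage leave a stainable residue on the beads.

Adding antibody while the supernatant is still there should work better. Presumably the loose particles bind what is spare and take it down the drain. Experience with this is limited, so I'll test both orders across 10^8 to 10^10/mL and go with the least slope and scatter. I'll also borrow a proven binder, because competition might weaken real signals.

The intended run starts with 40 µL of beads (roughly 200 ng protein) plus 100 µL of supernatant at 4°C overnight. Next morning I pipette in anti-pVIII to 1 µg/mL, having taken nothing out. One hour of shaking at room temperature precedes pelleting, a single PBS wash and secondary at about 4 µg/mL.

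My score is each geometric mean over the control series average. Two is an arbitrary pass mark, so passing clones still need titres, sequences and brain sections.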